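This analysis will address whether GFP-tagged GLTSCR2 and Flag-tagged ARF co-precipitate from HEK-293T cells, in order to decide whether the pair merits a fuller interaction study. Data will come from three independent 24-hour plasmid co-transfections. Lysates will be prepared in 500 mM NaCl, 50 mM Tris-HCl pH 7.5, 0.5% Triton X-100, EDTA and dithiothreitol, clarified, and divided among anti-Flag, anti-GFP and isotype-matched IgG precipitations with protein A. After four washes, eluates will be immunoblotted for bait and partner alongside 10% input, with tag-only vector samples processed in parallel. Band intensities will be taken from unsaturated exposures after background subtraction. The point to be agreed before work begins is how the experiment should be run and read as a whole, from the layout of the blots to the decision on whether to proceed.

Overexpression could bring together proteins that rarely meet. If each makes up roughly 0.1% of cell protein, it is present at micromolar levels, enough to populate weak complexes. That limits claims about endogenous binding, but you are only deciding whether to investigate further. Lysis also dilutes the proteins tens of times, and four washes in high salt, lasting perhaps 20 minutes, should remove most weak complexes that dissociate within seconds.

Both proteins are basic and nucleolar, so RNA or a shared partner could bridge them. However, 500 mM NaCl suppresses much nonspecific electrostatic binding, and even an indirect association would merit follow-up.

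Antibody capacity could run out. Roughly 300 µg of lysate per precipitation might contain 20 pmol of Flag-ARF and 4 pmol of GFP-GLTSCR2, against about 25 pmol of sites on 2 µg of antibody. Capture may be incomplete, but that should only reduce yield. Excess free ARF could also make the anti-Flag direction weaker, so the two directions need not match.

Run it as planned, keeping 500 mM salt in the washes and checking that your antibody isotypes bind protein A. For each transfection, load input, IgG, anti-Flag and anti-GFP lanes beside the corresponding tag-only samples on a gradient gel. Expect Flag-ARF near 15–18 kDa and GFP-GLTSCR2 near 85–90 kDa, both clear of the antibody chains, although free GFP runs near the light chain. Confirm bait recovery, then express partner recovery relative to input, where a band equal to the input lane means 10%. Proceed if the partner is several-fold above both IgG and tag-only controls in all three transfections, ideally reciprocally, even at around 1% recovery. Reproducible recovery in one direction justifies a more cautious follow-up, while none despite good bait capture means no stable association was detected under these conditions.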